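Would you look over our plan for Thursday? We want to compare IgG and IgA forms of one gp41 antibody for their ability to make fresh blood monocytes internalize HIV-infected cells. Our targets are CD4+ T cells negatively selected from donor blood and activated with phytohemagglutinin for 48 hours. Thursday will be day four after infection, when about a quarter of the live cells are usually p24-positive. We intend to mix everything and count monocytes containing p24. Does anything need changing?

Your plan is sound. The first thing I check is whether the monocytes can enclose the target. Large lines such as CEM-NKr can yield no uptake even with active antibody, probably because they are bigger than the monocytes. Labs differ on this, so anyone using a line should check it against primary cells. Yours are already primary T cells, which are small enough, so go ahead as follows.

1. Check infection that morning. Your usual quarter sits comfortably within the sufficient range of 10–40% of viable cells.
2. Label the monocytes with a tracking dye. Blood monocytes normally carry CD89, so they are suitable for the IgA arm.
3. Dispense 30,000 T cells into each well. Add each antibody across 0.05–1 µg/mL, with matching irrelevant IgG and IgA series and some wells without antibody. Allow 30 minutes at 37°C.
4. Add 90,000 monocytes to each well and leave them for three hours. Reading earlier than two hours may miss the response.
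5. Wash the cells and stain for CD3 while their membranes are intact. Then fix, permeabilize, and stain for p24.
6. Select the dye-positive population on the cytometer, and define p24 positivity from the wells that received no antibody.
7. At each dose, subtract the percentage of p24-positive monocytes with the irrelevant antibody from the percentage with the test antibody of the same class.
8. Verify that the positive monocytes have no CD3 on their surface, since that would point to T cells bound outside. Image a sample if you want to show that they contain whole cells.

Expect only a minority of monocytes to score positive. Compare the IgG and IgA over their full curves, because a single dose may fall on a plateau. If you have spare wells, add a short time course to settle the timing for later donors.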